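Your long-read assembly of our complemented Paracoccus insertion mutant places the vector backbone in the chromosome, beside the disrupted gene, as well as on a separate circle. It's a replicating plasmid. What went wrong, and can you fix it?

This could be an assembly artefact or real integration, so the reads need checking before anything is changed. The plasmid and chromosome share the complementing gene, so an assembler can join them there and place the backbone in both. But even a replicating plasmid can recombine through that homology while free copies persist.

The quickest test is to look for individual reads running from unique chromosomal sequence, through the entire shared region, into the backbone. Many such reads at both junctions, at about chromosomal depth, mean integration. If there are none, and reads cross the mutant locus without any backbone, it is a misassembly. Substantial support for both arrangements indicates a mixed population. Backbone depth alone won't tell you, because the free plasmid inflates it.

A misassembly can be fixed from the existing data by reassembling with reads comfortably longer than the shared region, then remapping everything. Assemble the plasmid separately if length filtering removes it. If the reads are too short to decide, PCR from the backbone to flanking chromosome outside the cloned region, with parental mutant DNA mixed with plasmid as the negative control.

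If integration is real, the assembly is right and the fix is at the bench. Screen single colonies from your earliest stock with that PCR, or reintroduce the plasmid into the mutant and screen again, since it may recur. If the gene has others downstream in an operon, integration can restore their expression too, which could explain the rescue. Compare their expression by RT-qPCR in wild type, mutant, empty-vector and complemented strains. If it has returned, or every clone integrates, complement an unmarked in-frame deletion from a distant chromosomal site.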